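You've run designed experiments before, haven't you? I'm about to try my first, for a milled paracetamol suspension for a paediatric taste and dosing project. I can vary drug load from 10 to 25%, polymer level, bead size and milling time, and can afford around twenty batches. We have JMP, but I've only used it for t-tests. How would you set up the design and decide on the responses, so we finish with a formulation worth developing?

I haven't run experiments myself, but I'd use a 16-batch custom design and save four batches for confirmation. First, check that milling helps: paracetamol dissolves at roughly 14 mg/mL, so it will taste bitter regardless, and fine particles can ripen quickly.

1. Try a small scouting grind at 25% drug with low polymer to check that it flows, and watch it under a microscope for a week.
2. In JMP, open DOE, then Custom Design. Enter drug load at 10 to 25%, polymer at perhaps 0.5 to 3% HPMC, and two bead sizes as a categorical factor.
3. Sample each batch at several milling times, such as 15, 30 and 60 minutes, so time costs no extra batches. Analyse each time separately, since those samples aren't independent.
4. Include main effects, two-factor interactions and squared terms for drug and polymer. Add centre replicates and randomise.
5. Set pass limits beforehand for D50 and D90, growth after two to four weeks, viscosity, redispersibility and oral syringe dose accuracy. Size in drug-saturated medium. Sizing, especially DLS, can miss sparse large crystals, so also score undiluted wet mounts pass or fail for needles or other grown crystals, fresh and after ten days at room temperature and 40 °C. Measure dissolved drug too, but assess taste separately on the finalists.
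6. Use Fit Model and the Prediction Profiler to find a broad passing region among samples without crystal growth. Target a size range, since the finest grind may ripen fastest. Then make your confirmation batches there with sweetener, flavour and preservative included, and repeat the microscopy.

If everything ripens or stays bitter, move to coarser or coated particles in a thickened vehicle.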